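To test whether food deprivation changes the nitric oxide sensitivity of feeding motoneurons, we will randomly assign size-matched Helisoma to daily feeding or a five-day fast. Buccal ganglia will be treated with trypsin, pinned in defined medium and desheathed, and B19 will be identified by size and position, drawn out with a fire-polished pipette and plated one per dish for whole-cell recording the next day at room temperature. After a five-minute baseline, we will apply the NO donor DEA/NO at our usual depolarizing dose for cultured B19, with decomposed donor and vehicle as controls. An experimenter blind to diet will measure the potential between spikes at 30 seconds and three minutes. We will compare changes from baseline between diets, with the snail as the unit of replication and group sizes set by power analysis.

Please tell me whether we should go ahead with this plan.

A larger depolarization in cells from fasted snails could reflect stronger NO signalling, but it could also arise if fasting raised input resistance or shifted the resting potential. The baseline recording will reveal a shift in potential, although voltage measurements alone will not separate a larger current from a higher resistance. Either would still mean that the neuron responds more strongly to NO, so this limits claims about mechanism without undermining the comparison.

Whole-cell dialysis could wash out soluble guanylyl cyclase or its downstream partners, making a lost response resemble low sensitivity. However, the dose already depolarizes cultured B19 in this laboratory, the recording is short, and both groups follow the same timing. Drift and donor breakdown products could imitate a response, but the vehicle and decomposed donor should expose them. Isolation removes input from other NO-sensitive neurons, and blinding and replication by snail deal with measurement bias and inflated sample size. B19 is distinctive enough that diet-dependent misidentification seems unlikely.

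The remaining uncertainty concerns a negative result. A night in common medium could erase an effect maintained by circulating signals, and a single dose could miss a shift in sensitivity if it lies near saturation. Nothing stated shows that either will happen. Recording in the intact ganglion would bring back the network effects that isolation removes, while a full dose series would be a considerably larger experiment, better justified once there is a difference to characterize.

The plan should go ahead as written. It is a sound test of whether fasting leaves a change in B19's response to this dose of NO that persists in isolated cells.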